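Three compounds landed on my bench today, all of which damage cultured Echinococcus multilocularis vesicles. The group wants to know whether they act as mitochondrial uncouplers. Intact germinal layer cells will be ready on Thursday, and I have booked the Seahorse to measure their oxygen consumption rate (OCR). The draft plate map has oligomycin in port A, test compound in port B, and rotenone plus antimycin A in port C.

Port C needs the most thought. In mammalian cells, those inhibitors leave roughly a quarter of basal OCR, which we subtract as non-mitochondrial. In these parasite cells, OCR may not fall at all. Subtraction would leave almost zero, making my ratios unstable, and insisting that the inhibitors reverse a response would eliminate real uncouplers. FCCP still stimulates and depolarizes these mitochondria, so I cannot call the remaining OCR non-mitochondrial.

The insensitivity is unexplained and rests on one laboratory's observation, so my plan includes a check.

1. I will attach about 100 µg of cell protein per adhesive-coated well, in Seahorse DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.
2. I will pilot the inhibitors against vehicle, with mammalian cells to show that the stocks work. If only the mammalian cells respond, port C and the subtraction both go. A clear lower plateau in the parasite cells would justify keeping them.
3. I will titrate FCCP from 0.05 to 1.6 µM, expecting a peak around 0.4–0.5 µM. Each compound gets its own series, because its peak could be several times higher.
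4. After baseline and 1.5 µM oligomycin, separate wells will receive compound, FCCP or matched DMSO.
5. From the readings flanking that last injection, I will calculate **(OCR after − OCR before) / OCR before**, checking that the starting rate comfortably exceeds cell-free background.
6. I will run at least three independent experiments, with both controls on each plate, and report concentrations beside responses.
7. For confirmation, I will treat cells for one hour with compound, initially 10 µM, or the controls. After 30 minutes in 0.1 µM TMRE, I will wash, image about 30 aggregates per condition, and divide each one's integrated fluorescence by its area.

I will call a compound a likely uncoupler if it raises OCR and lowers this membrane potential signal.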